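Can a filler change an experiment? Physiologists use sorbitol to adjust the osmolarity around isolated lymph vessels, expecting it to do nothing else. But the vessels contract less often even when osmolarity is unchanged, possibly because they metabolise it. The control is already depressed.

Mass spectrometrists run iron-sulfur cluster assembly in ammonium acetate because it sprays well. It also slows the reaction, perhaps by competing for iron, and the clean spectra give no warning. Supply enough of anything, and its faint chemistry can become a large effect.

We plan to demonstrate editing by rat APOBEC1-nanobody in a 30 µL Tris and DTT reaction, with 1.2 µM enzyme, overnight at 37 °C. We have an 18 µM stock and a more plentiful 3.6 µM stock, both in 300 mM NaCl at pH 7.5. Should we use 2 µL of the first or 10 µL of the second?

The enzyme dose is identical, but our filler, the storage salt, comes along with it. The first choice gives 20 mM NaCl and the second gives 100 mM. Extra salt may interfere with electrostatic binding to RNA, so the second tube could make sound protein look dead.

Take the 2 µL. This fusion can reach about 25% editing overnight in low salt, yet give a blank Sanger trace at only 75 mM NaCl. Keep it at 37 °C, because 25 °C can give a blank too. Cold and salt belong in the targeting step of a mapping experiment, where they switch the enzyme off reversibly. Other labs' findings are mixed, so supplement a few spare reactions to 50, 75 and 150 mM and find your own construct's limit.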